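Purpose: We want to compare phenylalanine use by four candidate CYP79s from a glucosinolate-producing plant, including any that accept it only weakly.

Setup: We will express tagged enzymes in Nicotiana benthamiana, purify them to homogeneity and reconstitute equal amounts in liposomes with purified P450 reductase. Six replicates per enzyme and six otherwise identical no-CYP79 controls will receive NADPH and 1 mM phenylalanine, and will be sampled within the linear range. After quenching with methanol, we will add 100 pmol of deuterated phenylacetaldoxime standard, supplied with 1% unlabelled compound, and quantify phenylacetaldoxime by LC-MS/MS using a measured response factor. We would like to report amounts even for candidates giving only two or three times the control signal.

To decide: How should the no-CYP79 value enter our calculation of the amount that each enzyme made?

Our 100 pmol of standard brings about 1 pmol of unlabelled phenylacetaldoxime into every sample. The instrument cannot distinguish this from enzyme product, so we expect a real peak in the controls. If that is the only background, a candidate giving twice the control signal has made about 1 pmol, and its uncorrected value would be double the truth. Adding more standard would make matters worse by raising the background beneath the same small amount of product.

Subtraction is valid if that background is the same with and without enzyme. Here the impurity arrives after the methanol quench, so no CYP79 can consume it or be affected by it. Any oxime from the phenylalanine stock or from chemistry driven by the reductase and NADPH should also be represented in our otherwise identical controls. Host enzymes that make or remove oxime would be a concern in leaves or microsomes, but purification to homogeneity largely rules them out. Differences in recovery and ionization should cancel in the ratio to the deuterated standard.

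We are sampling within the linear range, so a plateau in product will not make strong enzymes resemble weak ones. Phenylalanine at 1 mM may saturate one candidate and not another, which makes our comparison specific to that concentration but does not change the correction. Dividing by the control would be misleading, because the resulting fold change would depend mostly on how impure our standard happened to be.

For the weak candidates, the limit is the scatter in the measurements. With six controls and six reactions, we expect a twofold or threefold signal to be measurable if the replicates are reasonably tight, so we are confident that ordinary blank subtraction is right.

We will convert every sample to picomoles using its peak area ratio and our response factor, then subtract the mean no-CYP79 amount from each enzyme replicate. That already removes the 1% impurity, so it needs no separate correction. We will report each mean difference with a confidence interval that includes the variation in both reactions and controls.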